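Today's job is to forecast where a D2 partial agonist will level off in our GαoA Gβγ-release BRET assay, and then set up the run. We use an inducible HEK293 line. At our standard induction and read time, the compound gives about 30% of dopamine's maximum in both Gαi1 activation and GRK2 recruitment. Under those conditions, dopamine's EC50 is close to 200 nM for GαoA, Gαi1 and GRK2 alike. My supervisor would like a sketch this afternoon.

Comparing dopamine's potency across the readouts comes first, because that tells me whether the existing maxima are a fair guide. When D2 couples very efficiently to GαoA, dopamine's EC50 drops to a few nanomolar, some fifty to a hundred times below its GRK2 value. Spare receptors then let even feeble agonists saturate the sensor, and I would draw a plateau at 95-100%.

Our EC50 is about 200 nM in all three assays. GαoA shows no extra amplification under these conditions, so I can use the compound's other maxima in the usual way.

1. I will sketch a partial curve levelling off near 30%. I will label that as approximate, since a ligand need not have identical efficacy at different transducers.
2. I will keep our standard induction and read time. More receptor could create a reserve, and a different time point could change the response through binding kinetics.
3. I will run the compound in half-log steps up to about 10 µM, with vehicle and a complete dopamine curve on every plate.
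4. I will include aripiprazole as our routine partial agonist control. Reports of how readily this assay saturates are mixed, so anyone borrowing these notes should check that control and dopamine's potency in their own cells.
5. I will subtract vehicle, normalise to dopamine and fit a logistic curve with the maximum free. I will make sure the highest concentrations actually level off before quoting a plateau.
6. I will repeat the experiment on independent days and report the maximum and EC50 with confidence intervals. The plateau can serve as the usual measure of relative efficacy in this system.

My supervisor will get a sketch of an ordinary partial agonist, reaching roughly a third of dopamine's height, and I will seed the cells as planned.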